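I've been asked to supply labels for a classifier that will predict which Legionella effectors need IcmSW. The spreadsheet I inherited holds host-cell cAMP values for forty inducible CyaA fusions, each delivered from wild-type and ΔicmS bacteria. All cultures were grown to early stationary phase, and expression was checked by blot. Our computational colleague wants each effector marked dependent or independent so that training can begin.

Ordinarily I would subtract background, divide mutant by wild type and call low ratios dependent, but here that could mislabel independent effectors. Cells lacking IcmS destroy the coupling protein DotL as they reach stationary phase, which depresses export generally. Growing the strains alike offered no protection, because the parent keeps its DotL. The classifier would learn those mistakes.

I have no trustworthy correction factor, so I need new infections. I'll start with hourly DotL blots along our own growth curves. Then I'll add IPTG in early exponential phase, give it roughly 2.5 hours, and take both strains in late exponential phase, before the mutant's band fades. Dot/Icm is working by then, and induction provides the fusions, so I needn't wait for motility.

Every batch will include RalF, whose ratio should be close to one, and SdeA, whose ratio should be much smaller. If RalF sags with expression equal, I'll redo that batch from younger cultures. Only batches that pass will contribute labels.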